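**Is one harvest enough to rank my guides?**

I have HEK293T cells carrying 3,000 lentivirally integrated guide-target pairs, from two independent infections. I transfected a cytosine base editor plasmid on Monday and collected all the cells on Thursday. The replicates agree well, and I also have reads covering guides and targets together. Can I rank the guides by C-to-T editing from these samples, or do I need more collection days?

**Best answer**

Yes, you can rank them from what you have.

Extra collection days matter when dividing cells make the editor continuously for weeks. In those cultures, measured editing can fall and replicates can separate from about the third week, possibly because cells with little editor activity outgrow the rest. You would then use a time course to confirm a stable period, probably around days 10–17, and pool its reads.

Your editor went in by transfection on Monday, and the experiment ended on Thursday. There were no weeks of competition under editor expression, and three days is an ordinary harvest time for transient delivery.

Keep guides with at least 100 reads in both samples, and count C-to-T edits at protospacer positions 4–8. Make sure the agreement you saw holds for mean squared differences as well as correlation, then merge the replicates. Lentiviral recombination separates some guides from their targets, so use your linked reads to calculate each guide's efficiency as edited reads / (total reads × correctly paired fraction). Sort on that value.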